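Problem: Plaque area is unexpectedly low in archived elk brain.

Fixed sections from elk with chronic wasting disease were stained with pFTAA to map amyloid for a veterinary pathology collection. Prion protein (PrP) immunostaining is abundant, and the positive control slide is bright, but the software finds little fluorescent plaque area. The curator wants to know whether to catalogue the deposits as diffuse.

Most people would lower the threshold, but that cannot recover unlabelled amyloid. pFTAA can miss genuine PrP cores: in human F198S cerebellum, it can light only their rims, probably amyloid-β (Aβ), despite labelling A117V plaques. Elk tissue needs its own check.

Stain adjacent sections with thioflavin S, pFTAA, mid-region PrP antibody and Aβ antibody, keeping formic acid off dye slides. Find thioflavin-positive, PrP-positive cores first. If pFTAA misses them, use thioflavin S, exclude Aβ rims, and report 100 × confirmed core area / sampled tissue area. Never classify deposits as nonamyloid from pFTAA alone.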